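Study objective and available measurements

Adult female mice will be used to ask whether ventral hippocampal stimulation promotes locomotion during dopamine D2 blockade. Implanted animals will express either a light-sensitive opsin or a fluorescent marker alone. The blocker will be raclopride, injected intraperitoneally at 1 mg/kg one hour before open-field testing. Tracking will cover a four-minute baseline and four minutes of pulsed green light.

Allocation. Both groups will receive raclopride and saline, three days apart in counterbalanced order, with identical light power, timing and exposure history. This is necessary because, at this dose, opsin-free mice become more active during green pulses to the ventral hippocampus. That increase is absent without the drug, so saline controls cannot account for it.

Outcome. Each session will contribute light-on minus baseline distance per minute. Percentages will not be used, because raclopride shrinks their denominator. Marker-only results will be displayed separately by treatment and never pooled.

Primary contrast. We will subtract the drugged marker-only mean change from the drugged opsin mean change and calculate a 95% Welch confidence interval. This estimates the opsin's contribution, provided that specific and nonspecific effects add.

Secondary contrasts. We will repeat that calculation for saline. To test weakening, we will compare each mouse's raclopride-minus-saline change between groups. Weakening alone will not be attributed to pathway blockade, since general motor suppression could produce it.

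Decision rule. A wide primary interval containing zero will be reported as unresolved. We will declare persistence only if its lower limit exceeds zero.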